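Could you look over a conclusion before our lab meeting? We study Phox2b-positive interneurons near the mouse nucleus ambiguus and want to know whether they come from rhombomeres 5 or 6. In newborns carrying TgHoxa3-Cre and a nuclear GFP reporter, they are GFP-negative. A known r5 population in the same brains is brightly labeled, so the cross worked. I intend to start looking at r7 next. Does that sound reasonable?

Test caudal r6 first. Your transgene labels r5 and rostral r6 but leaves the remainder unrecombined, which no r5 control can reveal. Breed MafB-Cre, which spans the whole of r6, and Egr2-Cre separately to your reporter. In matched embryos, measure each driver's reach behind the Egr2-Cre r5 stripe. Then calculate the GFP-positive fraction of your interneurons per animal. Given your negative, labeling with only MafB-Cre suggests caudal r6, provided the neurons don't switch Cre on later. Move to r7 if they stay unlabeled despite confirmed full coverage.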